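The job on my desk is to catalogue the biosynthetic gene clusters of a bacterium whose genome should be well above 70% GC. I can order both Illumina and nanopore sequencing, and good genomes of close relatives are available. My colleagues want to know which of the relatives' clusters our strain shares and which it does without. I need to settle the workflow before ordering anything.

Most people would feed both read sets to Unicycler or hybrid SPAdes and annotate the result. I will make that assembly, but it cannot establish absence. These programs use long reads chiefly to untangle a short-read graph, and at this GC content they can leave out whole clusters and over a tenth of the genome, even with deep PCR-free data. Thin Illumina coverage might explain it, as might collapsed or discarded repeats. Cluster loss is known in Pseudonocardia with older nanopore reads, but results aren't uniform across labs, so my strain needs its own check.

First, I will order about 70× long-read coverage and remove reads shorter than 500 bases or below mean quality 9.

Next, I will assemble those reads alone with Canu and polish with the short reads in Pilon. Polishing matters for older chemistry but adds little with R10.4 at about 40× or more. It cannot fix places without uniquely mapped short reads, so I won't take a frameshift there as proof of a broken gene.

Then I will annotate both assemblies, because the long-read version can also miss a cluster call or small plasmid. I will match clusters by nucleotide alignment so that base errors don't hide them.

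After that, I will align the whole assemblies, setting aside duplicated ends and contaminants. If the hybrid lacks stretches continuously covered by long reads, I will work from the long-read assembly and add any read-supported sequence unique to the hybrid. If it doesn't, I will keep the hybrid.

Finally, for clusters found in neither, I will map raw long reads to a relative that has them. Coverage from end to end indicates presence. Well-covered flanks, ideally joined by reads, with no cluster-specific coverage support absence. I will reserve "absent" for agreement among all three sources, and report unresolved cases as "not detected in this assembly", naming the method.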